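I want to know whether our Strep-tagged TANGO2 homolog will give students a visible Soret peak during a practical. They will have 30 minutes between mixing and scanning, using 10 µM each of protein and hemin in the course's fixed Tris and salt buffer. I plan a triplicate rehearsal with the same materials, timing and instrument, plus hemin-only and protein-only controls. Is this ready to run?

Best answer. Most people would worry about a His-tag coordinating heme, but your protein has a Strep-tag.

More interesting is the short cutoff, since stopping early makes anything slow look incapable. That can certainly happen in this family, where a peak may take more than four hours with ferric hemin and arrives sooner with dithiothreitol. Someone asking whether the protein can bind heme at all could be badly misled by your protocol.

The error, though, lies in treating a deadline as a verdict on eventual ability. Your question is about the deadline itself. A peak that appears after the class has left, or in a different buffer, is no use to them.

So run it as planned. Scan at 30 minutes, subtract the controls and look near 412 nm. If all three replicates show a clear peak, use the protein. Otherwise, record it as unsuitable for this practical and choose another.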